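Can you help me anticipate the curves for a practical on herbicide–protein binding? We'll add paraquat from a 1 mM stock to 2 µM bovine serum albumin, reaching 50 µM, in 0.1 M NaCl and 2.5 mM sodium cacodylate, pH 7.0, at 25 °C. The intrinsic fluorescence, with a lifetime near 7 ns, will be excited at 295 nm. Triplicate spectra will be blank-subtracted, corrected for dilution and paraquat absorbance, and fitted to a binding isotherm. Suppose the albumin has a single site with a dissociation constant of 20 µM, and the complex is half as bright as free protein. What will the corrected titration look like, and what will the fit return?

The straightforward expectation is a smooth, roughly hyperbolic fall in fluorescence, heading towards half the starting intensity. Because the complex is half as bright, F/F₀ equals 1 minus half the fraction of albumin occupied. Allowing for the small amount of paraquat taken up by the protein, F/F₀ should be about 0.91 at 5 µM, 0.84 at 10 µM, 0.76 at 20 µM and 0.65 at 50 µM. Half the sites are filled at 21 µM total paraquat and about 71% at the last point, so the curve will be bending clearly but still falling when you stop.

What could undo this reading is that paraquat is a good electron acceptor and can quench tryptophan by collision, without binding. The size of that effect is set by the quenching rate constant multiplied by the lifetime and the concentration. Taking a generous, diffusion-limited value of roughly 10¹⁰ M⁻¹ s⁻¹, with 7 ns and 50 µM, gives about 0.0035, or a 0.35% loss. That is a hundredth of the 35% drop from binding. Collisions would need millimolar paraquat to compete, and your titration stays far below that.

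The binding interpretation therefore holds. With dilution and absorbance already corrected, a single-site fit using the quadratic equation and a floating endpoint should return a dissociation constant close to 20 µM and a limiting fluorescence of about 50%. A simple hyperbola against total paraquat will give only a slightly higher value, around 21–22 µM.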